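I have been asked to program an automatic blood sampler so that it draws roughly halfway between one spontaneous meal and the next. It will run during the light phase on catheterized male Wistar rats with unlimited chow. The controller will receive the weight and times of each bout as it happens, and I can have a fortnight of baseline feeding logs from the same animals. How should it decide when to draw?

The halfway point depends on a forecast of the whole wait. I could multiply the latest meal by a satiety ratio, the first interval over the first meal's grams. But in male Wistars eating chow freely by day, that mispredicts waits across meal sizes, and it would shift my sampling times accordingly. Gut fullness from all bouts gives the better forecast.

The controller therefore needs a running fullness x for each rat, zeroed after a long pause. At each bout it will calculate x_start = max(0, √x_previous_end − k × gap/2)², then x_end = x_start + grams eaten. Here k is 0.00055, and gap is the seconds since eating last stopped.

I will run the baseline logs through the same calculation, pool the light-phase meals and fit interval = a + b × fullness at meal end.

Actual waits scatter widely, so many draws will miss the midpoint. I will schedule each draw at half the predicted interval, cancel it if eating resumes, and label every sample afterward with its true position in the pause.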